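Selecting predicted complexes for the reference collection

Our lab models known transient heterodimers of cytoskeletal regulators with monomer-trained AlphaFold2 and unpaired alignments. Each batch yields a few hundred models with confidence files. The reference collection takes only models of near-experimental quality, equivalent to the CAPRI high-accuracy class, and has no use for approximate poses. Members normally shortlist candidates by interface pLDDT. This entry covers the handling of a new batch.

Confidence scores fall short when moderately accurate poses must be separated from wrong ones. For that job, interface pLDDT is little better than pTM, and interface energy after constrained relaxation tends to beat both. Our collection wants only high-accuracy models, which interface pLDDT recognises nearly as well as energy does. Losing approximate poses costs us nothing, so use the normal shortlist.

1. Confirm that each pair has experimental evidence of binding. The score is being used to judge a pose and does not establish an interaction.
2. Find all residues within 4 Å of the other chain and average their pLDDT. Restricting the average matters because even wrongly docked chains are usually well folded, which makes the whole-model value uninformative.
3. Give zero to models without contacts. They have no interface to assess, and a blank value can be sorted incorrectly.
4. Order the batch from highest to lowest. Values above about 84 support a pose, but do not certify high accuracy, so expect that our cutoff may need to be stricter.
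5. Set that cutoff using similar complexes of known structure, counting only CAPRI high-accuracy models as positives. Results vary from lab to lab, and this shows whether the score works on our proteins. Choose the threshold that maximises sensitivity plus specificity.
6. Estimate the threshold's uncertainty by bootstrapping whole complexes, because models of the same pair are not independent.
7. Inspect the passing models for severe clashes and for conflicts with known mutational data, since an average can hide a local fault.
8. File the survivors with their scores and prediction settings. Record the others as not selected, because some may be roughly right even though they miss the collection's standard.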